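When does a blank image mean that nothing is there? Not always with the copper pump ATP7A, which antibodies reveal chiefly when it crowds into one cell compartment. Scattered copies escape notice, and an abundant protein gets reported as degraded.

Nor in fly ovaries, where a genetic switch silences genes in cells that its fluorescent marker leaves dark, probably because silencing needs less activity. In both, being seen takes more than being present or active.

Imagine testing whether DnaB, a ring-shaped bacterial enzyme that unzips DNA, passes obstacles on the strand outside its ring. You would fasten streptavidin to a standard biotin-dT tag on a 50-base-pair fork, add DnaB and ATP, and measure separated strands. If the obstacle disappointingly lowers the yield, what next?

This signal also has an entry requirement. As the pump must gather and the marker must accumulate, DnaB must mount the DNA, or its ability to pass goes unrecorded. With its counterpart CMG, an obstacle placed first can halve unwinding, probably by hampering mounting. DnaB might be misjudged in that way.

To find out, load it on bare DNA with a non-hydrolysable ATP analogue, add the obstacle, and then add ATP with free biotin. Inhibition that appears only in the original order would implicate loading. And because streptavidin drifts off this tag in double-stranded DNA, use tighter-binding traptavidin, checking without enzyme that it stays on the duplex in free biotin.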